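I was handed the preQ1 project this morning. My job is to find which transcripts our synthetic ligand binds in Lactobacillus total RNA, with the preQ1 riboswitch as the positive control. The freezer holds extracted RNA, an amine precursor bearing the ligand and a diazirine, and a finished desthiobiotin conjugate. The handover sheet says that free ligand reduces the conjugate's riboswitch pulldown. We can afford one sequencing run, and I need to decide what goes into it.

The finished conjugate tempts me, but the handover sheet only shows that riboswitch capture depends on the ligand. It says nothing about everything else on the beads. If the tag or linker brushes against other RNAs under the lamp, I could lose the riboswitch among them and waste my only run.

I will cap the precursor with 4-pentynoic acid NHS ester instead, and make a ligand-free diazirine-alkyne partner. Each gets 30 minutes with 5–10 µg of refolded RNA, an input aliquot set aside, and 15 minutes at 365 nm. After precipitating, I will add 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate for an hour at 37 °C, then precipitate again, denature and capture. Perhaps half will be lost, but I need contrast more than yield.

Before sequencing triplicates against the partner, I want qPCR to show the riboswitch well above two unrelated transcripts, with only the riboswitch responding to competitor. This preference rests on a single ligand–RNA pair, so my own check matters.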